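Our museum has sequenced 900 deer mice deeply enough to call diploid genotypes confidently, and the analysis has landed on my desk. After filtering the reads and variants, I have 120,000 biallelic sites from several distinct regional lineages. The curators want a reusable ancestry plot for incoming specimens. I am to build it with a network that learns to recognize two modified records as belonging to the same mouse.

Most people would first imitate sequencing dropout by erasing calls. Used alone, that risks severalfold more misplaced newcomers, and erasing more won't fix it. My unproven guess is that the remaining calls act as a barcode. I need unmarked allele changes, far beyond realistic sequencing error.

Each time I generate a view, I'll sample two rates uniformly between 0 and 0.99. The first controls changes of 0→1, 2→1, and 1→0 or 2 by coin toss. The second controls supplementary erasure afterward. Four one-hot states will feed a small convolutional encoder whose three outputs lie on a unit sphere, plotted with equal areas.

For views a and p and each other mouse n, I'll subtract (a+p+2n)/4 and scale all three so the longest has length one. My loss is log(1 + Σₙ[exp(a·n − a·p) − exp(−2)]).

The gain in wild mice is uncertain. I'll compare all pairings of rate ceilings 0, 0.5 and 0.99 across seeds, using three-neighbor lineage assignment of withheld specimens and ignoring differences near one point.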